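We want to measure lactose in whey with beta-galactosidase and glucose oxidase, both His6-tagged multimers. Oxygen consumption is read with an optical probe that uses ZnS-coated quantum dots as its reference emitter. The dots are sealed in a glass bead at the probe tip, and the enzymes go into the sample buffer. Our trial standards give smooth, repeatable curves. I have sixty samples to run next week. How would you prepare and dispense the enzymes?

The usual choice would be one master mix containing both enzymes, and that is right here.

Order of addition can matter when tagged multimers reach exposed ZnS and tie the particles into clusters. In those systems, introducing enzymes in reaction sequence at 10-minute intervals may increase flux, though reports conflict and anyone using it should test against a premix. Your dots are behind glass. The enzymes cannot bind or cross-link them, so staggering the additions would only take longer.

Make enough mix for the day's samples and standards, plus a little for pipetting losses, and keep it cold. Bring each aliquot to assay temperature and air saturation, record a baseline, and start the reaction with diluted whey. Use the same mixing and reading window throughout.

Run lactose standards with every batch, and dilute samples into the calibrated range. Measure each whey with glucose oxidase alone as well, so that you can correct for glucose already present. Finally, spike a few samples with known lactose to check recovery.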